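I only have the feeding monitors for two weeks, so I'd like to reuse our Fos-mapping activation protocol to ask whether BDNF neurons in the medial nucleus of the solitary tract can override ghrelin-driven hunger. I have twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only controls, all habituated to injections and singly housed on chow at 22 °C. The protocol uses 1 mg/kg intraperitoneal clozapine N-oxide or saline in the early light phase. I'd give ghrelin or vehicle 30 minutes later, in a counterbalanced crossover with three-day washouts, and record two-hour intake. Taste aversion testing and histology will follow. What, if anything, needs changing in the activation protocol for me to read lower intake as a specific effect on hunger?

The early light phase suits Fos mapping because the mice are resting and eating little. That could leave no intake to suppress, but you're supplying the hunger with ghrelin, so the timing works. Thirty minutes should let CNO take effect, and activation should outlast the two-hour recording.

Fos mapping also needs only one dose, whereas you're repeating it. Still, three days is ample for clearance, counterbalancing spreads order effects, and sessions on days 1, 5, 9 and 13 fit your fortnight. The mCherry mice cover effects of CNO itself, including conversion to clozapine.

What a Fos experiment never needs is a mouse that remains fit to eat. A dose that gives strong labelling could also recruit this nucleus's autonomic outputs, lowering blood pressure, heat production or activity. And a singly housed mouse at 22 °C is well below thermoneutrality, so it can cool substantially within your recording window if heat production falls. I don't know that these BDNF neurons do that, but a cold, sluggish mouse would eat less however hungry it was.

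Would anything planned catch it? The mCherry mice wouldn't, since the effect would require the receptor. Histology confirms targeting, and taste aversion tests malaise, which needn't accompany cooling or immobility. Intake without ghrelin will probably be too low to tell us much. So that alternative stays open, and it would change what your result means.

I'd keep the timing and crossover, and add one check before the monitor fortnight starts. Give both groups 1 mg/kg CNO and saline on separate mornings, and follow body temperature and videoed movement for two and a half hours, with food removed so that eating can't explain a difference. If they stay warm and normally mobile, run the protocol unchanged. If they cool markedly or become sluggish, lower the dose until they don't, and use that dose against ghrelin.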